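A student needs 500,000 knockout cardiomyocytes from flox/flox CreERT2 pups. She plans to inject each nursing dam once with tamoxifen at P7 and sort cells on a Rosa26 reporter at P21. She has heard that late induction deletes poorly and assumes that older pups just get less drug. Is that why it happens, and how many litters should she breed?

**1. Is lower drug exposure the explanation?**

It could be, though an age-related change in Cre activity or locus accessibility is also plausible. The effect itself is clearer than its cause. For one Pkd1 allele and Cre line, measured kidney deletion drops from about a quarter with P1–2 induction to around 1% at P8–10. Heart need not behave likewise, and extra tamoxifen is no assured cure.

**2. What should she measure?**

She should induce separate litters at P2 and P7, then harvest about three pups per age from different litters at P21, alongside uninduced controls. Reporter fluorescence does not guarantee target deletion, so she should run a calibrated recombined-junction assay on sorted cells. Copy-loss assays count retained excised circles as undeleted.

**3. How does that give a litter count?**

Divide 500,000 by the product of usable pups per litter, sorted cells per pup and knockout fraction. The deleted-allele fraction is only a ceiling on the fraction of fully knocked-out cells. She should breed the pilot litters now and size the cohort from their yield.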